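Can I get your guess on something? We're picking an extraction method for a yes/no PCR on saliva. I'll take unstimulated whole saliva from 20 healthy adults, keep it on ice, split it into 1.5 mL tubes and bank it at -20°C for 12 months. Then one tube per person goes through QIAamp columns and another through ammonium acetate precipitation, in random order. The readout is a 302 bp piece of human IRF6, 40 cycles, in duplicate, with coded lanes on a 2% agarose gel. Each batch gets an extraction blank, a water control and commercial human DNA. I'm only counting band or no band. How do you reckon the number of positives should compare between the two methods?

Whole saliva contains plenty of human DNA from shed epithelial cells and leukocytes, typically micrograms per millilitre, although donors vary widely. A PCR needs only around a nanogram, which is roughly 300 copies of a single-copy target, and 40 cycles can give a band from far less. Columns and ammonium acetate precipitation may differ in yield and purity, but both should clear that threshold comfortably.

The part I'd think about is a year at -20°C without a stabiliser, since saliva contains nucleases and bacteria. For that to matter, almost every copy would have to be broken within your 302 bp target. Keeping the samples on ice and then frozen slows degradation greatly, and separate aliquots avoid repeated thawing. Even DNA fragmented to a few kilobases would leave most copies of that short stretch intact. Both methods also start from the same donors' saliva with the same storage history.

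Precipitation can carry over a little more protein or salt, but a washed pellet normally amplifies well, and a modest loss of efficiency would hardly register in a band or no band score after 40 cycles. An isolated failure would more likely be a lost pellet or a handling slip than a real difference between methods.

With clean blanks and a working positive control, I'd expect a tie, at or very near 20 out of 20 for each, so you can choose on cost and convenience.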